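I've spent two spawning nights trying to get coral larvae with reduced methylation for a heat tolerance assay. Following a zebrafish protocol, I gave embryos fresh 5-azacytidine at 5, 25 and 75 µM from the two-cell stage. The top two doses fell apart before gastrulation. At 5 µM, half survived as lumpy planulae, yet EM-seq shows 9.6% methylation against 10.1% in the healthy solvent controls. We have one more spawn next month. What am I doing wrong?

Your handling is probably fine, and the drug is the likeliest problem. Cytidine analogs transfer unreliably to invertebrate embryos, even between related species. 5-azacytidine goes largely into RNA and also traps methyltransferases on DNA, so it can wreck embryos before methylation falls much. With half dead and a drop of only 0.5 points, possibly within replicate noise, I wouldn't spend the last spawn on another azacytidine series.

1. Change the compound, testing several side by side. My first try would be the non-nucleoside DNMT1 inhibitor GSK-3484862 at roughly 1, 5 and 10 µM. It can remove most methylation in Nematostella embryos without deforming them, but is unproven in your coral. Add zebularine at 10, 25, 50 and 100 µM as a second option, though it can be toxic for little loss. Decitabine (0.1 and 1 µM) comes last, since it can block cleavage or kill larvae days later.
2. Change the timing. Start GSK at fertilization. Early cleavage is fragile, so compare early dosing with a start after gastrulation, especially for analogs. Later dosing should be gentler, but leaves fewer divisions to dilute methylation, so continue for three to four days. Renew daily, or twice daily for decitabine, with matched DMSO at 0.1% or less.
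3. Check whether the average hides an effect. In your existing EM-seq data, check the conversion controls, then compare only coral gene bodies that are heavily methylated in untreated larvae. Survivors may also be the least affected embryos, so sample before any die-off next time.

Do that reanalysis now, and pilot GSK this month on Nematostella embryos if you can get them (5 µM, fertilization to 25 hours). Doses won't transfer exactly, but you'll learn whether your stock and assay work.

On the night, use at least three dishes per condition, ideally from independent crosses, and bank samples daily. Arrange LC-MS or a few bisulfite amplicons beforehand so you can choose groups before the heat assay. Only test normal-looking larvae, because sick larvae will handle heat badly regardless of methylation. Accept a small reduction if it repeats across crosses, and add heat assay replicates, since any effect may be subtle.

Keep plenty of untreated larvae as insurance. You can settle some for longer, low-dose treatment as recruits, or compare methylation and heat tolerance across families for a correlative result.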